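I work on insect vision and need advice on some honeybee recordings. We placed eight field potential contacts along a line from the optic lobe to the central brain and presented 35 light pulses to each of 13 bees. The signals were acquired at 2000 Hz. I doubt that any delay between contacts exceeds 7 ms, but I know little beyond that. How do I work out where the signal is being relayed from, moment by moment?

Give each light pulse its own General Linear Kalman Filter fit, and combine the results at the connectivity stage. Use 14 lags to accommodate 7 ms, with the two adaptation constants initially at 0.02. Obtain squared partial directed coherence from each set of coefficients, average across pulses and your band, and add up each contact's outgoing values to see which one leads.

Avoid the shortcut of a shared fit to all 35 pulses with these settings. It reacts sooner, but with so many coefficients its extra variance can swamp the true relay with spurious connections, even while the model appears to describe the voltages superbly. Making it dependable takes a lower sampling rate or much smaller constants, and downsampling is a gamble while your timescales are unknown. Separate fits do shift peaks later, so don't read them as exact conduction times.

The numbers are starting guesses borrowed from limited work outside insects. Verify that the optic lobe's early lead over the second-ranked contact survives bootstrapping across bees and modest changes to the order and constants.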